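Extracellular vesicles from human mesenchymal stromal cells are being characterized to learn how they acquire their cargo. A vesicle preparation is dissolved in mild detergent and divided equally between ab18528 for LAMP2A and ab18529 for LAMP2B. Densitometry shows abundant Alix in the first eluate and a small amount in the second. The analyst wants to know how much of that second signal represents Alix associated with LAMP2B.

An Alix band sums the contributions of everything captured. Since ab18529 can retain substantial LAMP2A, which associates with Alix and CD63, the second band cannot simply be equated with LAMP2B binding.

Blot both eluates together for LAMP2A, and likewise for Alix, avoiding saturation. Call the background-subtracted LAMP2A signals L1 and L2, and the Alix signals X1 and X2.

The first eluate gives the Alix carried per unit of LAMP2A, X1/L1. If that loading also holds in the second, LAMP2A contributes L2 × X1/L1. The unexplained signal is therefore:

R = X2 − L2 × X1/L1.

When X2/L2 resembles X1/L1, R approaches zero and LAMP2A alone could explain the band. This estimate is rough and unvalidated, because tail antibodies may dislodge partners unequally.

The stronger test makes L2 zero. Whenever LAMP2A is detected in the second eluate, repeat with vesicles from exon 9A knockout cells, confirming that they still contain LAMP2B and Alix. Attribute Alix to LAMP2B only if it still co-precipitates and is lost when LAMP2B is deleted.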